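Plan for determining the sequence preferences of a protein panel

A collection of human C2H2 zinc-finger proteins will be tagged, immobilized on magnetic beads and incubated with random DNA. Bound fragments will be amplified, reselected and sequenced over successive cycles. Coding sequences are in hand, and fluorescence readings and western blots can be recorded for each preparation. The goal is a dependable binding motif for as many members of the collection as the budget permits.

Producing the panel in wheat germ extract is the first and most consequential step. Inserts will be expressed from an SP6 vector as N-terminal eGFP fusions by coupled transcription-translation, at 5 µL per selection per cycle. Large proteins will also be tried as isolated finger arrays.

Human cell lysate is the intuitive choice, but only around one candidate in six can be expected to succeed that way, and around one in ten with E. coli-based translation. With wheat germ, a little over half is a reasonable expectation. The mechanism is unknown and the margin is imprecise. To verify it locally, we will process identical constructs from each source together, with established binders among them, and tally reproducible motifs.

A preparation will count as successful only if it enriches a motif that an independent assay, or otherwise a replicate, confirms. Brightness and band size look much alike in productive and unproductive samples, so they will be used solely to identify expression failures. Lysate will be reserved for unsuccessful candidates and those suspected of requiring mammalian modifications or partners.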